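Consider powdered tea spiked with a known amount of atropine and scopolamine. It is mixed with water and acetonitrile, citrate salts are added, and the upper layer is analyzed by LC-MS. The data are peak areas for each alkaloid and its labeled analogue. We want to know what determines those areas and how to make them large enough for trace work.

Write the area as S = k × n × R × M, where k is instrument response, n is amount present, R is fraction recovered and M is the matrix's effect on ionization.

With two layers, partitioning limits R to D·Vo/(D·Vo + Vw), where D is the organic-to-aqueous concentration ratio and Vo and Vw are the layer volumes. D generally falls with the uncharged fraction, 1/(1 + 10^(pKa − pH)). At pH 5.25, that fraction is about 0.4% for scopolamine (pKa 7.6) and 0.003% for atropine (pKa 9.8). This probably explains why hydration markedly reduces S.

The remedy is to remove Vw. Shake the dry powder in acetonitrile alone, 20 mL per 2.5 g, allowing about 30 minutes for release from the solid before adding salts.

Dividing by the labeled analogue's area cancels R and M, hiding any loss. Instead, use raw areas from pre-extraction spikes (A), post-extraction spikes (B) and solvent standards (C): R = A/B and M = B/C.

Experimental support is slim, and the model ignores alkaloids enclosed in plant tissue. Measure both preparations, and hydrate only if your measurements justify it.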